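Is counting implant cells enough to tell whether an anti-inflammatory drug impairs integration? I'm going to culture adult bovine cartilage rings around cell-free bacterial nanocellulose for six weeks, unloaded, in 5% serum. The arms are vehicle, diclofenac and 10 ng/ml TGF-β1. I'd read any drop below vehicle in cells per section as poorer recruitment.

No, grade surface erosion too. Expect vehicle discs to have more erosion and more implant cells than TGF-β1 discs, so your benchmark may look good while deteriorating. Labs get differing results, so check all three of your arms. Working blind, grade each counted section from 0 (smooth) to 3 (surface completely lost) against fresh cartilage, and see whether counts follow grades across animals within each arm. Report both unadjusted, as correction could mask real drug inhibition. If erosion differs between arms, don't rank recruitment on counts alone.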